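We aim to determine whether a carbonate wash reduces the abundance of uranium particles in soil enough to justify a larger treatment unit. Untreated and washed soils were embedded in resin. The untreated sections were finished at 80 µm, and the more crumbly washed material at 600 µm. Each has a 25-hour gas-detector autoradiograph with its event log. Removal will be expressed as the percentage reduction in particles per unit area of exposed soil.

The removal estimate depends first on establishing which spots are radioactive. Surface air pockets can create weak hotspots in thick sections but rarely do so below 100 µm. Raw totals could therefore inflate the washed count and make an effective treatment look poor. Spectra cannot reliably identify pockets, and pockets follow a section when it is moved.

For all spots in both groups, we will plot the fraction of counts recorded in each hour, beginning with the first. We will accept well-populated profiles that are constant within counting noise. Signals that build for roughly 4–10 hours and level off will be marked as probable pockets and checked for voids by electron microscopy. Fading signals, typical of dust or electronics, and erratic signals will also be set aside. Spots with too few events will stay unresolved. Elemental mapping will check the composition of accepted sources.

Removal will be 100 × (1 − W/U), where W and U are steady sources per unit soil area in washed and untreated sections. We will report all three categories with thicknesses and recalculate with unresolved spots included. If that changes the decision, we will thin the washed sections and measure again.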